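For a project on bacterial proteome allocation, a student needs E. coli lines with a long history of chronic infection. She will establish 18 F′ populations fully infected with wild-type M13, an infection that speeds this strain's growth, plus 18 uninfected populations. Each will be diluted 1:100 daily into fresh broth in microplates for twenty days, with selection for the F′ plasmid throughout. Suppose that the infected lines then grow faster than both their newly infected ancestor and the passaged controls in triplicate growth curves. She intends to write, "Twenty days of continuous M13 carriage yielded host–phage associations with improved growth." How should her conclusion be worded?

Faster growth at day twenty could arise in several ways. About 133 generations in broth allows ordinary adaptation, which could explain beating the ancestor. The benefit M13 already confers could explain beating the passaged controls. Together they would produce her result without any improvement in the relationship between host and phage. Her sentence does not strictly claim coevolution, although readers may hear that.

The more serious rival is that the faster cells are no longer infected. Selecting for F′ retains the plasmid, but wild-type M13 carries no marker, and nothing in the protocol checks its presence. One might expect the growth benefit and reinfection to maintain it. However, a cell can keep the selected marker while losing functional pili, so its cured descendants would escape reinfection. An advantage in a growth curve also need not hold across a daily cycle that includes stationary phase. Such cells could spread, and their different selective history could leave them faster than the controls too. Neither comparison therefore establishes "continuous carriage" or a surviving "association."

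Finding phage in the supernatant would not settle this, since an infected minority can release plenty. She needs the fraction of cells producing phage, especially as the proteome work depends on chronic infection. Stray infection of the controls would tend to narrow the difference, and triplicate curves are adequate with eighteen independent populations per group.

She should write, "Populations founded with M13-infected cells and passaged for twenty days grew faster than their newly infected ancestor and passaged controls." Loss of infection is a real risk, though I cannot say it will happen. Before describing any line as chronically infected, she should test about twenty restreaked endpoint colonies from it for phage production and report the infected fraction.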